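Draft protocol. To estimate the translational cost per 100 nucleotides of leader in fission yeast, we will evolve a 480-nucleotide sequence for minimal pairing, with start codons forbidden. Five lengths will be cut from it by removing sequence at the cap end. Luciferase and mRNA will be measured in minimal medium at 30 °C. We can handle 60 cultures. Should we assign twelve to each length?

Comments. All sixty cultures would depend on a single optimised sequence. Replication averages out culture noise, but faithfully repeats anything that the design process has tied to the variable under test.

Selection against pairing distorts base composition, and can leave C-rich motifs whose number climbs with length. In budding yeast, such motifs are reported to repress initiation and probably exaggerate the length penalty. Changing the cap end may contribute too. Whether fission yeast responds this way is only a suspicion, but if it does, twelve replicates would give you a precise estimate of a slope that is too steep.

Spend some of those cultures on separating motif load from length. Another run of the same program would not suffice, since it could share the bias.

1. Redesign the five lengths without the reported C-rich motifs or upstream start codons, keeping the first 45 nucleotides and start codon context constant.
2. At the longest length, add an independent motif-free design and an unpaired, motif-rich one with the same ends.
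3. Grow eight cultures of each of these seven constructs, and confirm transcript starts.
4. Compare protein per mRNA among the three longest. If the motifs repress here, the motif-rich leader should fall below both others.
5. Fit the slope using only the motif-free series.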